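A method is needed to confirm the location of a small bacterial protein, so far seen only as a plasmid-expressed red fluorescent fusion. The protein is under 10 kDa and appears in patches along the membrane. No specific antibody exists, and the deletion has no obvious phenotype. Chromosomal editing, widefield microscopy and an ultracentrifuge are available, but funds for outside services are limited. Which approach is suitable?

The most suitable approach is to add a small epitope, such as FLAG or ALFA, at the native locus, then use fractionation and immunofluorescence. This removes both overexpression and the bulky red tag, either of which can create patches. Tag the end away from any predicted signal peptide or membrane helix, and confirm expression by blotting.

Lyse the cells, clear debris and inclusion bodies at about 10,000 g, then pellet membranes at 100,000 g for an hour. Follow known membrane and cytoplasmic markers. Aggregates also pellet, so check that the protein floats with membranes in a sucrose gradient. Use Tricine gels, 0.2 µm PVDF and short transfers, as small proteins are easily lost.

Fractionation establishes membrane association, while immunofluorescence tests the patches. Include an untagged strain and compare two fixation conditions, since fixation can itself cause clustering. If the signal is too weak, use 3xFLAG, or image a chromosomal monomeric superfolder GFP fusion in live cells, with a membrane dye to exclude local membrane accumulations.

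Without a phenotype, no tag can be shown to preserve function, so agreement between unrelated tags is the strongest practical evidence. Patches seen only with the original fusion should be treated as a probable artefact.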